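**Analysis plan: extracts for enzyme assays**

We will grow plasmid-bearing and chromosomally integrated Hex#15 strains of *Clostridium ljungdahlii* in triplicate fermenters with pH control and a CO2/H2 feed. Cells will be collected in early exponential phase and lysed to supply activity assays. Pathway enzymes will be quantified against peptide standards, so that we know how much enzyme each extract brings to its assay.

We will measure abundance in an aliquot of the very extract being assayed, in nanograms per microgram of soluble protein. Multiplying by the micrograms of protein added gives nanograms of enzyme per assay.

Such strains can look alike early yet differ nearly threefold in enzyme by stationary phase, so selecting a producer would require matched antibiotic, gas and pH, harvests in both phases, and a verdict from final titers. Our extracts, however, contain only what the cells held when collected. We will therefore use the single early harvest.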